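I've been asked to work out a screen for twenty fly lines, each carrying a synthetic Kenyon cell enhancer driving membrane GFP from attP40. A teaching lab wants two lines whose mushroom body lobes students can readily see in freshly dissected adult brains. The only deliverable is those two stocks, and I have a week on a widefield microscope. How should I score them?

I'll be rejecting lines for lack of fluorescence without seeing their target cells by any other means. That can be treacherous, because a line may be dark through losing or altering those cells even though its enhancer is functional. If I were declaring designs inactive, I would need a Dachshund co-stain, and lines lacking both signals would be inconclusive.

Some of these twenty might indeed have abnormal Kenyon cells. But could knowing that change my choice? Students can't see lobes in a dark brain, whatever makes it dark, and I'm making no claim about the rejected enhancers.

GFP alone will do. I'll dissect several age-matched adults per line, view them fresh at fixed settings, and hand over the two stocks with the clearest, most consistently labelled lobes.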